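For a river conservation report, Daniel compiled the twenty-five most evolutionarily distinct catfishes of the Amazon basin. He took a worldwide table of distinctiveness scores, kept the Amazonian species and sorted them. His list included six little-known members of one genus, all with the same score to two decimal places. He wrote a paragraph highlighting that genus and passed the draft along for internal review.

The six matching scores need tracing before this list is accepted. Close relatives can tie legitimately, but these may be unsequenced fishes that were all assigned a genus or family mean. That practice tends to overstate distinctiveness by something like 40%, enough to push out species with sound tree-derived scores.

Daniel should match the whole table against the source tree's tips and read how absentees were handled. If their scores were imputed, he should obtain the best-sampled dated catfish phylogeny and generate complete trees, letting missing species vary in position within their genus or family while sequenced relationships stay fixed. On each tree, he should divide every branch's length equally among its descendant species and total each species' portions. The median totals give the ranking, and the Amazon filter comes last.

Inflation is not assured, as the evidence is mixed. Graphing published against recalculated values, with imputed species marked, will show whether it affects catfishes. Until recalculation or independent divergence dates settle their places, the six should be listed as unresolved and his paragraph held back.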